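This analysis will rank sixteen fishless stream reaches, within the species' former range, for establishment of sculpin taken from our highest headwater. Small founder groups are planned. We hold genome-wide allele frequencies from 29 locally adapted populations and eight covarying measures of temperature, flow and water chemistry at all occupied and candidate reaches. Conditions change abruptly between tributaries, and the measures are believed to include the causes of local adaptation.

The conventional analysis enters every predictor into a single latent factor mixed model (LFMM), but 29 populations provide little information for separating correlated effects. The resulting coefficient errors can distort genomic offsets unevenly and reorder reaches. We will instead fit one LFMM per predictor, expecting repeated counting of shared signal to do less damage.

Predictors will be standardized, with the same means and standard deviations applied to candidates. Genetic principal components will guide the number of latent factors. All L SNPs meeting quality and frequency thresholds will be used. The eight effect vectors will form an L by 8 matrix, B. For environmental differences d between headwater and reach, we will compute the geometric offset dᵀBᵀBd/L, including all cross terms, and rank the smallest first.

Evidence for this choice is limited to simulation. Sensitivity checks will therefore use squared Euclidean distance and a joint model of the leading environmental principal components, each repeated with one population withheld at a time. We will report ranks and their disagreement without assigning establishment probabilities.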